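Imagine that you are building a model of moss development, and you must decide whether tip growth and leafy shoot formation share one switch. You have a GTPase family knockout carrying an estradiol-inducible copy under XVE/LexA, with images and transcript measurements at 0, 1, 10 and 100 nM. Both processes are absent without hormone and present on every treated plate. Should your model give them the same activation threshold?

You cannot tell yet, because the whole progression may lie beneath your first dose, with mere doublings separating stages. Run solvent, then roughly twofold steps from 0.02 to 1 nM. That window comes from limited evidence, so move it if your line requires. Add a 1 µM plate before calling anything a plateau, and if expression or rescue increases there, fill in from 1 nM upward. Let visible development locate each threshold, since RT-qPCR may miss low-dose differences and expression can top out below the wild-type family's total. Then decide how many thresholds your model needs.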